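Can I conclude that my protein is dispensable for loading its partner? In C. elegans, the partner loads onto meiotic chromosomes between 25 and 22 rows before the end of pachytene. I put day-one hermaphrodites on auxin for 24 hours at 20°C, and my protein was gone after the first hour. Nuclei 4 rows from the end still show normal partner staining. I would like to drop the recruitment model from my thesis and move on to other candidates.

Keep the model for now, because those nuclei probably loaded the partner before your protein disappeared.

At one row per hour, 23 hours would reach back to row 27, just ahead of loading. However, nuclei decelerate from about 1.2 rows per hour in early pachytene to 0.79 over rows 20 to 12 and 0.57 thereafter. Retrace their path with those values. Rows 4 to 12 consume 8 ÷ 0.57 = 14 hours, and the other nine hours cover 9 × 0.79, or seven rows. Depletion therefore caught them near row 19, after loading. Your result speaks only to maintenance.

To test recruitment, reach back to row 26. That requires 8 ÷ 0.57 + 8 ÷ 0.79 + 6 ÷ 1.2, plus your one-hour lag, or about 30 hours. Locate the loading zone in animals matched to both the starting and final ages, since pachytene lengthens with age.

The rates are approximate, were obtained without auxin, and are extrapolated for the last few rows. Check them by following photoconverted H2B::Dendra2 bands through each segment on auxin, or bracket the exposure by a few hours.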